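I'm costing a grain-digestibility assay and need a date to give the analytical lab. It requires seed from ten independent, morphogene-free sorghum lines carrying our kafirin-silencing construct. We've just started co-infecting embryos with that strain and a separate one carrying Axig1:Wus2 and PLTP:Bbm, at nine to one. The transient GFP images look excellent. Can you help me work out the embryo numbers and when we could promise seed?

Normally you would divide ten lines by an expected yield and count forward to harvest, but your yield could be zero. Your trait-only cells need WUS from surrounding cells, and weak Axig1 probably cannot provide enough. GFP confirms delivery alone.

First move to a vector with PLTP driving both Wus2 and Bbm. Then budget 10 / 0.10 = 100 embryos, doubled to 200 for safety. The promoter explanation isn't proven, so keep your current plates for comparison. Promise a seed date once PCR confirms trait-positive, morphogene-free plants from the new batch.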